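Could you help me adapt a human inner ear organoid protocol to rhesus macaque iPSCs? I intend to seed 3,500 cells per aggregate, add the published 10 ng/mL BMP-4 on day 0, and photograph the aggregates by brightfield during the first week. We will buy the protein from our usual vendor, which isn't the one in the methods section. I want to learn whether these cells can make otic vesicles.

A failure at that one concentration could mislead you. In human organoids, several healthy lines can share a dose, yet another supplier's BMP-4 reportedly moves it up to sixteenfold. Test zero and doublings from 0.625 to 20 ng/mL, and measure the outer epithelium on day 3. More BMP-4 thins it in human aggregates, where the target is about 36 µm. That figure varies in reliability between labs and is unproven in macaque, so use it only as a starting point. Keep every dose, and adopt whichever gives the most aggregates with otic vesicles on staining, beginning at day 21.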